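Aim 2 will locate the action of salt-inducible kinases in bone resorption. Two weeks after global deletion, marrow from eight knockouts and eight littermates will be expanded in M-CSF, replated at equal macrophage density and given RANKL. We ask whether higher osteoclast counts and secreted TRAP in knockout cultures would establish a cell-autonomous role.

Many reviewers would query unequal marrow yields, but your replating deals with cell number. My concern is that the groups spend the preceding weeks under different conditions, and a standard test does not reset a living subject. Mice that watch others receive tone and shock pairings later freeze less in their own training if they have been housed alone, though nobody knows why.

Your precursors' housing is the donor, whose other tissues also lack the kinases. Signals from those tissues could leave the cells readier to differentiate, pushing you towards a false claim of autonomy in all eight pairs.

The proposed result would show only that knockout marrow has greater osteoclast-forming capacity. With these kinases, that increase occurs even though deletion after isolation has no detectable effect, and carry-over may explain all of it. Please rebuild the aim around uninjected floxed CreERt2 and Cre-negative donors. Divide each preparation between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours, confirm deletion, and then differentiate. Claim an intrinsic role only if the increase appears specifically in treated Cre-positive cells.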